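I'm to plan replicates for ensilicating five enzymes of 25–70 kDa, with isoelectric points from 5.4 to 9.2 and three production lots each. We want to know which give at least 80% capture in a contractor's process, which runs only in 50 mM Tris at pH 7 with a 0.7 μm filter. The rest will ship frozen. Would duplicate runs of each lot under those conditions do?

These are varied candidates under a single setting, which tends to undersell any whose optimum lies elsewhere. In neuroscience, even the rule for sampling time points can decide whether recorded or simulated cells show the clearer pattern. Here the acidic and near-neutral enzymes may give almost no powder, probably from weak attraction to silica, where 50 mM glycine at pH 7.4 might capture them well.

But that misleads only if I take the result as an enzyme's best possible performance. My question concerns a process with one available buffer, and failure in Tris is a real failure there.

I'll go ahead with six Tris runs per enzyme, calculate capture from protein in filtrate and wash, average the duplicates, and pass enzymes whose three lots all reach 80%.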